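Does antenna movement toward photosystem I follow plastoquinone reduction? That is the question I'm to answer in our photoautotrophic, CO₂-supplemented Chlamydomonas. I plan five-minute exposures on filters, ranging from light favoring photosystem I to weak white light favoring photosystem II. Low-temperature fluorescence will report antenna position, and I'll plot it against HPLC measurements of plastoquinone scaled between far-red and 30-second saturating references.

My horizontal axis needs care. In one strain under these conditions, weak white light favoring photosystem II reduces about two-thirds of all plastoquinone, but saturation only half. Capping would stack distinct samples at 100%, making antennae seem to move without any redox change.

I'll divide each culture between saturation and my most reducing exposure, with equal handling time. A consistent excess over saturation disqualifies it as a limit. My first attempt at a fix will be plotting against F, the plastoquinol share of total plastoquinone, stored material included. The second plot will use 100 × (F − F_far-red)/(F_saturated − F_far-red), with no points clipped.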